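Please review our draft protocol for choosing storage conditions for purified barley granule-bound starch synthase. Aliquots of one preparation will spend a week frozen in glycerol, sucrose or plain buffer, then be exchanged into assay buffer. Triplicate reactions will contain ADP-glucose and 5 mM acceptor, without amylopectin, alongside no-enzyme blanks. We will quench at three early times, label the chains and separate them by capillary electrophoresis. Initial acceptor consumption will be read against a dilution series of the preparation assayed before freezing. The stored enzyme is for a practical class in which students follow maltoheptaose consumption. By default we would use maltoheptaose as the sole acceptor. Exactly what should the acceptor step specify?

The acceptor has to reveal which storage condition best preserves the activity needed in the practical, namely consumption of maltoheptaose.

The most plausible way for a single acceptor to mislead is that freezing damages a function it does not report. Granule-bound starch synthase normally works within a starch matrix, and amylopectin can influence both its activity and how processively it extends chains. An aliquot could therefore consume maltoheptaose normally while having lost some ability to bind starch or make long products. That would matter if the enzyme were intended for amylose synthesis. Here, however, the students will follow the same reaction as the storage test, so a defect invisible in that reaction does not affect the choice.

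A related concern is that acceptor loss does not count every glucose transfer, because elongated products can be extended again. Early sampling limits competition from released products, and consumption is in any case the quantity of interest. Nor must 5 mM be saturating. With the same acceptor concentration throughout, the pre-freezing dilution series converts each rate into an equivalent amount of fresh enzyme. That series will also show whether consumption without amylopectin is large enough to measure before any stored sample is thawed.

Glycerol or sucrose could alter the rate directly and masquerade as protection, but exchange into assay buffer largely removes them. Contaminating hydrolases could also consume maltoheptaose, although electrophoresis would expose these as shorter chains absent from the no-enzyme blanks.

None of these concerns leaves an appreciable risk of choosing the wrong storage condition for the class, and a second acceptor would add nothing needed for that decision. The step should read: “Use maltoheptaose as the sole acceptor at a final concentration of 5 mM, without amylopectin, in all stored-enzyme reactions, no-enzyme blanks and the pre-freezing dilution series.”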